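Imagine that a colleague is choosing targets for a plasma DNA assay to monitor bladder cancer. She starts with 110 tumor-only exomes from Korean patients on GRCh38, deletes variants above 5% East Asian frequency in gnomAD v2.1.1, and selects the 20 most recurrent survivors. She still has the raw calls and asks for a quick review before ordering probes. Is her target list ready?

The list is not ready. An older gnomAD annotation on GRCh38 can miss very common alleles, and selecting by recurrence favors any that slip through. An inherited target would give a plasma signal in its carriers whether or not cancer remained.

She should normalize the raw calls and annotate with both v2.1.1 and v4.0 or later, never converting missing frequencies to zero. Sparing known somatic hotspots, she should tag anything above 5% in the matching ancestry in current gnomAD exomes or genomes, ExAC, 1000 Genomes or KOVA 2.

Newly tagged targets that pass quality filters and are common in genomes or local normals should leave the panel. Those that are quality-flagged, sparsely genotyped or common only in exomes need artifact review, since removal does not prove germline origin.

She should then rerank, look up the leaders, check KRGDB at 5%, and compare with similarly processed normals. Targets at 40–60% allele fraction in most carriers are possibly germline and need matched normal testing. The probe order should wait for that revised list.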